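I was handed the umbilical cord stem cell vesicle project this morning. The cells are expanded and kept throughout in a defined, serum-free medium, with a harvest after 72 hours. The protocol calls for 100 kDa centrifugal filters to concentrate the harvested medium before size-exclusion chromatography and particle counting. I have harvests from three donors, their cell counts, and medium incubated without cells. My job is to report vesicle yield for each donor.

Seeing 100 kDa filters in a stem cell protocol makes me check what passes through them. They cause trouble when serum is filtered to remove bovine vesicles and the flow-through is then fed to cells. Most of the protein and much of the growth factor activity stay behind, and proliferation can slow even though viability looks fine. In that situation I would precipitate the serum with polyethylene glycol and use the supernatant.

These cultures never receive serum, though. There are no serum vesicles to remove, and the cells get their complete medium for the whole 72 hours. The membrane only touches the liquid after harvest, when it can no longer deprive them of anything. What it retains is the fraction I want.

I will therefore follow the protocol as written. I will clear the debris, concentrate equal volumes, run the columns and count particles in the vesicle fractions. The cell-free medium goes through the same steps. After subtracting its count, I will report each donor's yield in total and per cell.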